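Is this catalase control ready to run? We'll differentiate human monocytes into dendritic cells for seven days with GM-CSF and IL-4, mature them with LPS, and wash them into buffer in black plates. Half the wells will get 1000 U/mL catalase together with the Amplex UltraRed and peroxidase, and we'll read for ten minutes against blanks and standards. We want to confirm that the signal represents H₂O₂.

Putting a scavenger around living cells raises the question of whether they will change their own output in response. Given days, they can. Dendritic cells differentiated in catalase can end up with a higher internal oxidant signal despite lower peroxide in the medium, probably because they produce more. That makes their phenotype hard to attribute to peroxide loss.

Such adaptation requires catalase to be present while the cells develop, and yours first meet it with the detection reagents. Both sets of wells have the same history. During the read, catalase simply competes with peroxidase for H₂O₂ in the buffer, which is the textbook specificity control.

Run it as written. Subtract the blanks, check that the readings lie within your standards, and attribute the catalase-sensitive signal to extracellular H₂O₂.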